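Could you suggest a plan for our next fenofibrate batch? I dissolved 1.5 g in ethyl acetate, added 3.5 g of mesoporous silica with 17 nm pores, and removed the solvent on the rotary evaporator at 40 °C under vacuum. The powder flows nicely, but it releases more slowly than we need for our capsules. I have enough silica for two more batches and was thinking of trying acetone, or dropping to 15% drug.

Keep your solvent and loading, and raise the evaporation temperature first. A cool solution probably saturates before the drug has entered the pores, leaving crystals that slow release. Rotate the flask at atmospheric pressure, vented, with the ethyl acetate boiling at 77 °C, until no liquid is visible. Only then dry below 10 mbar for 30 minutes and check residual solvent. A hotter bath under vacuum will not do, because pressure sets the boiling temperature. Compare the new powder with your existing batch by non-sink dissolution before giving up any loading.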